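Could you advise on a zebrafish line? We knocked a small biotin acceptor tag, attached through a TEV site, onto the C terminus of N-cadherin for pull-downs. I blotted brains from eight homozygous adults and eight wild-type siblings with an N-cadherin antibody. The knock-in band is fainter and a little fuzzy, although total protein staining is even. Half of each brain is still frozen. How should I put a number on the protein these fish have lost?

A band's intensity arises from both the amount of protein present and how well that protein runs, transfers and is detected. Even a small tag can smear a band and make a normal amount look significantly reduced. Even loading cannot exclude this, nor can a wider measuring box, so cut off the tag before deciding anything is lost.

1. Confirm that your antibody binds the part of N-cadherin retained after cleavage.
2. Lyse the frozen halves without SDS, heat or cysteine-alkylating inhibitors, which inactivate TEV.
3. Divide every lysate, including the siblings', into TEV and mock aliquots, and incubate them identically.
4. Pilot one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C. Increase enzyme or time until N-cadherin loses its tag signal and forms one band near the wild-type position. This matters because uncut protein can preserve a false deficit.
5. Denature afterward and run all four conditions together. Measure the entire band region, including smears, and normalize to total protein.
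6. Check that TEV leaves the wild-type signal unchanged.
7. Calculate R = mean knock-in signal / mean wild-type signal separately for mock and cleaved samples, with confidence intervals across fish.

The cleaved R is the number you want. If it rises to about one, the faint band was a detection artifact. If it stays low after complete digestion, the fish probably do have less N-cadherin.

Evidence for this artifact comes from one tagged protein, and other tags really do lower expression, so either outcome is possible. Check yours by immunostaining brain sections with an antibody against native N-cadherin. For now, report reduced blot signal with abundance unresolved.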